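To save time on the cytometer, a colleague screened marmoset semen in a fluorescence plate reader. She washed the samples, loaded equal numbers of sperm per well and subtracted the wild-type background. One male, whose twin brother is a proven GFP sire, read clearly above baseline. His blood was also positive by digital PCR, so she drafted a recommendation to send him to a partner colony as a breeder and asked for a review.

The recommendation should wait, because his twin could explain both readings. Shared fetal circulation leaves a brother's cells in the blood, and limited evidence shows that a non-carrier's sperm can fluoresce too. Changing instruments removes neither problem. Run controlled transgene PCR on his sperm and on cultured skin fibroblasts, after freezing, thawing and at least five days of regrowth to deplete blood cells. Send him if both are positive, and recheck ambiguous results using purified sperm. If both are negative, the partner colony should expect no transgenic offspring from him.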